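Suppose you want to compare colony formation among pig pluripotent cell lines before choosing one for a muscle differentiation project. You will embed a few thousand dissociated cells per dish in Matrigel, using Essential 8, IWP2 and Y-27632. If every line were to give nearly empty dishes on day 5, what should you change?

Most people would first add more Y-27632, but the inhibitor may need a partner. Human formative pluripotent stem cell-like cells embedded sparsely in this medium die despite it, while added albumin brings survival near that with CloneR. Findings differ between labs, and pig cells need their own check.

Hold Y-27632 at 10 µM and keep IWP2. Seed triplicate dishes of 3,000 cells with and without 1% human serum albumin, maintain the supplements, and count colonies on day 5. Postpone ranking the lines until you have a medium that supports colonies.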